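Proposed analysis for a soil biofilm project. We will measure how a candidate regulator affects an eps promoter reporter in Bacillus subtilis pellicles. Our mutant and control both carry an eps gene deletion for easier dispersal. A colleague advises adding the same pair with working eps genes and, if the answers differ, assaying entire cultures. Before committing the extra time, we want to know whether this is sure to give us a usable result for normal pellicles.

Without the added pair, we could assign normal pellicles an effect seen only in matrix-deficient cells. That mismatch is established for LitR and sypA in Vibrio fischeri ES114 grown statically with calcium, where the deletion background shows about a doubling and the intact background almost nothing. Bacillus requires its own test.

Yes, the extra pair will show whether our measured effect depends on background, within the precision of our replicates. Whole-culture harvesting is a reasoned next step with no proven record of resolving this mismatch, so we will verify each stage.

1. Grow all four strains together under pellicle conditions, in biological replicates, sampling films and clumps.
2. Calculate the regulator mutant's activity divided by its control's in each background.
3. If the ratios agree closely, retain the deletion for this promoter and condition.
4. Otherwise, report both, then collect complete cultures with wall growth, lyse mechanically, confirm breakage and measure activity per total protein.

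If the ratios converge, we will use the whole-culture value. If they stay apart after verification, we will use the intact value.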